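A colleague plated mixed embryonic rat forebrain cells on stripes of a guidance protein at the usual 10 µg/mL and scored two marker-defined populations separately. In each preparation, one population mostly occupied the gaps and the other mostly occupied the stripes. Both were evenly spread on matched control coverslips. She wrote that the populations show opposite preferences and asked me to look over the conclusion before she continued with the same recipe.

Her conclusion holds, and she can keep the recipe. A standard coating becomes suspect when it repels one population while another looks indifferent, because trapping cells may take more protein. That pattern calls for about five times the dose before anyone declares a lack of response. Here, however, the second population already collects on the stripes, and the controls show no bias. Both responses are visible, so there is no missing effect for extra protein to uncover. She should report avoidance and accumulation at 10 µg/mL and carry on.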